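An oxygenase assay is meant to reveal what an enzyme makes. Extra ferrous iron is routinely supplied, but it can replace a cyclic peroxide product with an isomer, probably by cleaving the oxygen–oxygen bond. The mass is unchanged, and the enzyme may be assigned the wrong function.

A venom phospholipase digest is meant to remove one fatty acid from a lipid. It can also remove the radiolabelled phosphate, probably through a contaminating phosphatase, leaving a by-product that the label cannot reveal. Each method creates a form that its readout confuses or overlooks.

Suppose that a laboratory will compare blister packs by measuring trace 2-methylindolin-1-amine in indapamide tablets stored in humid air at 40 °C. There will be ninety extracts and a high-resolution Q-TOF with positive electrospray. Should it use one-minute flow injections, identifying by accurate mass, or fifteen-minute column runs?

Identification by mass alone assumes that detection leaves a delicate analyte intact. If detection alters it, the original is undercounted and its relatives are inflated. Here, as with the lipid, converted material escapes the expected signal. As with the peroxide, two substances share one mass. A pack could be judged to prevent amine formation, or to promote oxidation, when it does neither. Unlike the extra iron, however, ionisation cannot be omitted.

Choose the column. This amine can appear mainly as [M+H−2H]⁺, probably through oxidation in the source, and no resolving power separates that ion from protonated 2-methylindol-1-amine, a real degradant. Extract m/z 147.0917 as the primary trace and 149.1073 as weak support, within ±0.003 Da. Run fresh standards of both compounds, verify which ion dominates on this instrument, and assign each peak by retention time.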